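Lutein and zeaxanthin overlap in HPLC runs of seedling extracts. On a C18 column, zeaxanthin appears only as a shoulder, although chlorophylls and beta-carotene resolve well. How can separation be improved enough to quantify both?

The most dependable fix is a C30 carotenoid column. Lutein and zeaxanthin differ only in the position of one double bond, and C30 distinguishes their shapes much better than a typical endcapped C18.

Start with a 250 by 4.6 mm column with 3 or 5 µm particles, at 1 ml/min and about 20°C, detecting at 450 nm. Use methanol, methyl tert-butyl ether and water at 81:15:4 for solvent A and 6:90:4 for B. Run from 0 to about 65% B over 45 minutes, then wash and re-equilibrate. Lutein elutes before zeaxanthin. Check where the chlorophylls fall, since they can move close to this pair, and flatten the early gradient if needed.

If you would rather stay with C18, try these in order:

- Inject only 5 to 10 µl, in a solvent close to the starting mobile phase. Pure acetone or ethyl acetate can broaden early peaks enough to merge them.
- Cool the column to 15 to 20°C and slow the gradient through the xanthophylls. Adding a few percent more water increases retention.
- Change selectivity with an acetonitrile-rich starting solvent if you currently use mainly methanol.
- Use a non-endcapped C18, such as Spherisorb ODS-1, with the Gilmore and Yamamoto (1991) method. This is a particularly good choice for routine xanthophyll cycle measurements.

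I would give the existing column a day before replacing it. Test with mixed standards at a realistic ratio and aim for a resolution of at least 1.5, because a small zeaxanthin peak is easily lost in the lutein tail. Calibrate each separately and confirm identity by spectrum, with maxima near 445 nm for lutein and 451 nm for zeaxanthin. The spectra overlap too much for a wavelength change to rescue the shoulder.

For a handy test sample, put seedlings in strong light for 30 minutes and freeze immediately, which raises zeaxanthin at the expense of violaxanthin. For the same reason, harvest experimental samples under identical lighting.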